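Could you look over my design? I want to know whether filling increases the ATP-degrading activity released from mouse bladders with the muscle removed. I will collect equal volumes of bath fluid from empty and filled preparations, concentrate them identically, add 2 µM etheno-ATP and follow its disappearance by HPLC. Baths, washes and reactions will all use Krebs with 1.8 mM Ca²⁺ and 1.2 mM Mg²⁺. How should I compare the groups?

Your calcium and magnesium concentrations stay the same from bath to assay, so the ATP reaction answers your question directly.

Extra work would be needed if you moved these enzymes into calcium-free buffer containing EGTA and Mg²⁺. That switch accelerates ATP breakdown while holding back ADP breakdown, although reports vary among laboratories and anyone making it should test both substrates individually. You are changing only the filling, and asking only about ATP.

Keep collection time and final concentrate volume equal, and process empty and filled preparations side by side. Run the reactions at 37°C and pH 7.4, sampling at the start and several times over an hour. Include a substrate-only tube to measure spontaneous loss. Express etheno-ATP as a fraction of all etheno peaks, and estimate its initial rate of decline for each bladder. Report the difference between groups with a confidence interval, counting each animal once.

Go ahead with etheno-ATP as your only substrate.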